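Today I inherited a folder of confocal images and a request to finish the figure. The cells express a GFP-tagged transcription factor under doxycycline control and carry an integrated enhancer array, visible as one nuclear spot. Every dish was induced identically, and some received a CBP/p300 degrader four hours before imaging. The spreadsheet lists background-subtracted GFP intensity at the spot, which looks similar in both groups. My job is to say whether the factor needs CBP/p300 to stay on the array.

A spot's brightness comes from the number of tagged molecules bound there, which, until the array fills, depends on both how many are available and how readily each binds. My spreadsheet records only the product. A short exposure to this kind of degrader can boost an inducible transgene, so a quarter more protein with a fifth less binding would look like no effect at all.

Subtracting background removes the glow of free protein, but leaves the extra binding that a larger pool drives. Calibration beads would only standardise the microscope, much as a spike-in standardises ChIP recovery. A spot-to-nucleus ratio is tempting, but it assumes a linearity that saturation or cooperativity would spoil. I want equal protein in the cells themselves.

First, I'll reproduce the original timing and measure nuclear fusion protein by quantitative immunoblot, with total nuclear GFP as a cross-check. I shouldn't presume an increase, since that observation rests on one cell line and the concealment of lost binding is only inferred.

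Second, if the groups differ, I'll vary doxycycline in the degrader dishes until their nuclear level equals the controls', aiming near the native amount. Someone else's dose won't transfer.

Third, I'll image again at those doses with fixed settings, confirming the match and CBP/p300 loss in sister dishes from the same batch.

Fourth, I'll stain uninduced cells to establish that the array starts out rich in p300, and assess its GFP intensity separately from that of p300-poor regions. A count of visible foci won't substitute for intensity.

Fifth, I'll try a catalytic inhibitor, with another abundance check.

A dimmer spot at matched expression would point to dependence. An undimmed one would mean the cofactor is mostly unnecessary for retention across this window. Until then, my legend can say only that spot intensity was similar under identical induction.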